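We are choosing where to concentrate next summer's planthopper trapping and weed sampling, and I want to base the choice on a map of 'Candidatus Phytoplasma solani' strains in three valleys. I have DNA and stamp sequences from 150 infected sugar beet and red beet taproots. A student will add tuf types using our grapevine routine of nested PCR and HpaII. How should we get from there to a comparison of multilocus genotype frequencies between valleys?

The map depends first on getting a tuf type from nearly every root. Your routine may lose about half of the sugar beets, and possibly more of the red beets, and the remainder may not represent each valley. It would also label tuf-d, which can dominate in beet, as tuf-b. Buy a second primer system and TaiI now.

1. Begin with Tuf1f/Tuf1r, using 20 ng DNA and 0.4 µM of each primer in 25 µL as starting conditions. Transfer 1 µL of a 1:30 dilution into the fTufAy/rTufAy round.
2. Inspect the products on 1% agarose for a band around 940 bp.
3. Move all very weak and negative samples to the second system before repeating or re-extracting anything. Use fusAF1/tufBR1 on the original extract, then fusAF2/tufBR1 in a semi-nested round. Find annealing temperatures by gradient on a known positive if necessary. This step matters most, as it can make coverage almost complete.
4. Set up separate HpaII (37°C) and TaiI (65°C) digests of every product. Resolve them on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references from the same primers, because product lengths differ between systems.
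5. Sequence to split tuf-b1 from tuf-b2, starting with tuf-b roots whose stamp sequence lies in the nettle-associated tuf-a cluster.
6. Verify each multilocus genotype and some random roots per locality by sequencing, trimming longer sequences to the fTufAy/rTufAy region before alignment. Recheck tuf-d calls whose stamp genotype is not STOL.
7. Keep roots that fail both systems as partial genotypes, since they may carry stamp variants found nowhere else.
8. For each valley, divide each genotype's count by the number of fully typed roots. Show the partial genotypes and the number typed by each system beside these frequencies, then choose your sites.

Support for these recovery rates is limited, and your region may differ. Test the second system on a subset before using it alone.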